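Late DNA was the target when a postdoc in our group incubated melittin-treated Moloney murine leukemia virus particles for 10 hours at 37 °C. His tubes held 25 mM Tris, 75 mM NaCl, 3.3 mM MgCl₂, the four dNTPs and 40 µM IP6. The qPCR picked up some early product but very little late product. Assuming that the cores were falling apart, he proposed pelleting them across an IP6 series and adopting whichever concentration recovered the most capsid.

The proposed series would select the wrong condition. Core recovery goes on rising into millimolar IP6, whereas DNA synthesis is best at 40–80 µM and drops above 160 µM. The likelier trouble is that his tubes contain no ribonucleoside triphosphates. Without them long products nearly vanish, and ten times more IP6 brings back only a little activity.

He should leave IP6 where it is and supply 6.7 mM ATP from a neutralized stock. The same concentration of CTP is an alternative. GTP and UTP show why pelleting is a poor guide, since both stabilize cores and neither can do ATP's job. He should also keep his magnesium unchanged unless a test supports raising it.

The repeat should place supplemented and original mixes side by side, with late qPCR product as the deciding measurement and endpoint PCR to confirm DNA of about 1.5 kb. A supplemented tube with AZT triphosphate should lose much of its signal. This check is worthwhile because the mechanism is unexplained, and different dNTP or free magnesium levels might alter the requirement.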